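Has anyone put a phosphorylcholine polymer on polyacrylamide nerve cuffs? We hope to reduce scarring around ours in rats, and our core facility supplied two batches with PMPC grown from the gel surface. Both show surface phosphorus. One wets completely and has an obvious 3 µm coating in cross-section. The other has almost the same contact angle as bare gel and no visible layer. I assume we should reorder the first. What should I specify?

Favour the second. Micrometre brushes can roughen a gel and cause heavier scarring than no coating, however well they wet. Phosphorus with unchanged wetting is what a good short brush looks like. Specify about ten repeat units, set by adding one sacrificial initiator per ten monomers, since length approximates conversion times the monomer-to-initiator ratio. Require cuffs no rougher than bare ones under matching optical profilometry settings. The evidence is narrow, comes from mice and does not prove that roughness is responsible, so compare capsules against uncoated cuffs in your rats.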